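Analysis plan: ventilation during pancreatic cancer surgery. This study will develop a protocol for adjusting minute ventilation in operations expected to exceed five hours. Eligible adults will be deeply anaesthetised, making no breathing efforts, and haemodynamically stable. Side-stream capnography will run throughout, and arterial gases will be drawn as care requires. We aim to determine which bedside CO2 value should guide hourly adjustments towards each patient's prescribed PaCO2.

The candidate value will be the post-hold reading. Routine end-tidal PCO2 is diluted by dead space and averages some 5 mm Hg below arterial, so steering by it would favour underventilation. A fixed correction will not be used, as the shortfall differs between patients and widens as PaCO2 rises.

Where apnoea is tolerable, staff will set a rate of 10 per minute and an inspiratory-to-expiratory ratio near 1:2, apply a 10-second end-inspiratory hold, read the end of the first 4-second expiration, and reinstate the previous settings. This abolishes the average underestimate, although it is no evidence that dead space is abolished.

In the first several patients, each clinically required gas will be followed by three readings: ordinary, after a 4-second expiration alone, and after the full manoeuvre. We will calculate the mean and standard deviation of each reading minus PaCO2.

If long expiration alone agrees, the protocol will omit the hold. If only the full manoeuvre agrees, about 1–2 mm Hg high with a standard deviation near 3, it will be adopted. Blood gases will govern if neither agrees, during instability or hypocapnia, and whenever an 8 mm Hg error would change the adjustment.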